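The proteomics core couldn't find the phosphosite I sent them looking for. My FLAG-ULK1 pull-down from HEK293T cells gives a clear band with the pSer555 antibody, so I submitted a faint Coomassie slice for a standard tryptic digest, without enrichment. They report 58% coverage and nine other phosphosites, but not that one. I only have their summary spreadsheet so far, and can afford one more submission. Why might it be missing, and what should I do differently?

Check the spreadsheet for Ser556 first. The antibody is named for mouse Ser555, which is Ser556 in human ULK1, so your site may be among the nine. Tag residues can also shift the numbering, so check which sequence they searched.

If it really is absent, ask for the peptide list, coverage map and localisation scores, which help separate three possibilities:

1. The peptide wasn't detected, which is plausible with a faint band and 58% coverage. You need more protein, and possibly a second protease.
2. Only the unmodified peptide was seen. Antibodies can detect low occupancy, so you need stimulation and enrichment. Less likely, the antibody is binding another phosphosite on ULK1. If it hasn't been validated against the serine-to-alanine mutant, blot that beside wild type at equal FLAG loading before resubmitting. A site-specific band should disappear.
3. The phosphopeptide was misassigned or filtered out. Ask them to inspect the spectra and search again allowing three missed cleavages, which needs no new sample.

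If you do resubmit, scale up to a strong band of at least 1 to 2 µg. Activate AMPK before harvest, for example with 10 µM compound 991 for an hour, lyse with phosphatase inhibitors, and confirm the increase by blotting 5% of the pull-down. Request Fe-IMAC or TiO2 enrichment and targeted PRM, keeping about 10% unenriched. Send your exact construct sequence, and ideally a synthetic heavy phosphopeptide, so they can confirm it is detectable before using your sample.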